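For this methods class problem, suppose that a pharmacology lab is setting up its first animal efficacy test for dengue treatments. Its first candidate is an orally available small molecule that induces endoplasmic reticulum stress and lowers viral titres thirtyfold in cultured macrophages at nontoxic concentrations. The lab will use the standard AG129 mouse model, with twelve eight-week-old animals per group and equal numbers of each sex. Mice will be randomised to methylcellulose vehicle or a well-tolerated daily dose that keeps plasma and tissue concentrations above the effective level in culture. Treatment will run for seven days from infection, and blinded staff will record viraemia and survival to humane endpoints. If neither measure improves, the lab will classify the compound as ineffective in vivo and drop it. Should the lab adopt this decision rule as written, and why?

The rule is sound only if a negative result in these mice would mean that the compound cannot work in an animal.

Most routes to a false negative are already closed. Tissue concentrations exceed the effective level, treatment starts at infection, and the dose is tolerated. Randomisation, blinding and balanced sexes deal with the usual biases, while the nontoxic culture concentrations argue against titres falling simply because cells died.

Could the groups be too small? A thirtyfold reduction is about 1.5 log units. Assuming a standard deviation of 0.5 log, the standard error of the difference is 0.5 × √(2/12), or about 0.2, so the effect would be obvious. Tripling the scatter would make detection less certain, so this does not guarantee adequate power, but it gives no particular reason to enlarge the groups.

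The harder issue is the host. AG129 mice lack receptors for both type I and type II interferons, which is why dengue causes disease in them. Cultured macrophages ordinarily retain those receptors, and endoplasmic reticulum stress can amplify their interferon production. If the compound works that way, it could fail in AG129 mice at any exposure, yet work in a host with intact signalling.

That dependence is a possibility, not an established fact. Endoplasmic reticulum stress could instead inhibit translation or disturb the membranes on which dengue replicates, and either effect should persist in these mice. Nothing stated distinguishes the mechanisms, and neither the model's standard status nor additional animals can do so.

The lab should therefore not adopt the rule as written. It should first compare the compound's activity in macrophages from AG129 and matched wild-type mice, each against its own vehicle control. If activity persists without the receptors, the study and its rule can proceed. If activity largely disappears, efficacy should be judged in a model that retains interferon signalling, and an AG129 failure should not eliminate the compound.

Confidence is high that the rule needs this condition, although whether this particular compound requires interferon remains open.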